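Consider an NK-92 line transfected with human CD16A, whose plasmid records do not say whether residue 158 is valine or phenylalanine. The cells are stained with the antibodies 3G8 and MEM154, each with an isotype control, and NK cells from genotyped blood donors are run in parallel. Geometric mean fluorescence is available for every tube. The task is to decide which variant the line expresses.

Start from what makes a cell fluoresce. Define R as geometric mean fluorescence with antibody divided by that with isotype. In a simple model, R ≈ 1 + kNf, where N is receptors per cell, f is the fraction bound, and k is brightness per bound antibody relative to background.

For MEM154, F makes f small. However, a small N also brings R toward 1. Transfectants can have ten- to a hundredfold lower CD16 staining than donor NK cells, so even V lines can be 3G8-positive and MEM154-dim. Density is the probable explanation, although it remains untested. Donor controls check the reagent only at high N.

It follows that the assignment needs a measurement independent of N. Sequence amplified cDNA across residues 48 and 158, including parental cells for endogenous FCGR3A and a control without reverse transcriptase.

It also follows that MEM154 comparisons must hold N roughly constant. Use sequence-verified V and F transfectants matched for host, culture and 3G8 signal, remembering that 3G8 somewhat favors V. Unless these separate reproducibly, neither MEM154 nor its ratio to 3G8 is interpretable. Without sequence, report residue 158 as undetermined.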